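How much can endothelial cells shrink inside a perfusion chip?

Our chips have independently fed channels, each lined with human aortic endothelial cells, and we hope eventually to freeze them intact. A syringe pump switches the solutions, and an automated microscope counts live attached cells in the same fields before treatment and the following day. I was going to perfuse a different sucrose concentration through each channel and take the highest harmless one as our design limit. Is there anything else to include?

Give every sucrose channel a NaCl partner at the same osmolality, and accept only a limit that both support. Sucrose can be more damaging to adherent endothelium at nominally equal strength, so it cannot be assumed to test volume alone. Relying only on salt could instead make sugar solutions look too safe.

1. Start from isotonic HEPES saline containing calcium and magnesium. Make eight pairs of solutions, evenly spaced from 500 to 4000 mOsm/kg.

2. Calculate by molality, m. Allow approximately m(1 + 0.095m) Osm/kg for added sucrose, and 1.85m rising to 2.0m for NaCl. The 1500 pair needs about 375 g and 38 g, respectively, per kilogram of water.

3. If you blend stocks, weight them by their water content: M = (V₁w₁M₁ + V₂w₂M₂)/(V₁w₁ + V₂w₂). Here M is osmolality, V is volume and w is density multiplied by water mass fraction. Measure the blends too, since this omits nonideality.

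4. Count cells, expose paired channels for 15 minutes, flush with isotonic buffer and recount after 24 hours of culture. For yield, divide the after/before count ratio by that of isotonic channels given identical flushes.

5. Fit Y = A + (1 − A)/(1 + (ΔM/B)^C) for each solute, taking ΔM as the excess over isotonic osmolality and A, B and C as free parameters.

6. Compare the fits. Matching curves favour shrinkage injury, whereas a gap calls for fresh osmometry and a search for detached cells. Viscous sucrose raises wall shear at a fixed flow rate, so exchange gently. However, neither stripping nor salt entry is an established explanation for the gap.

7. Stay below the osmolality where the poorer curve noticeably drops. Isotonic osmolality over your chosen value is the fraction of osmotically active volume to preserve. Validate it with full cryoprotectant loading and removal on the chip.

The supporting evidence is limited and varies between labs, so use your paired channels to check whether the difference holds. You will still need separate swelling and toxicity experiments.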